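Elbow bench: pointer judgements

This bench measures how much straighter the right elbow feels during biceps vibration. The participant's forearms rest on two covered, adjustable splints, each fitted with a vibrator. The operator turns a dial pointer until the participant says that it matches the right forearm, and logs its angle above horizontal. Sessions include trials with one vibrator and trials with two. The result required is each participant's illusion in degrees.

1. Decide where the left forearm points. To minimise its influence, swing it outward about 90° without changing its elevation. If the forearms stay parallel, adding left vibration shrinks the right arm's illusion by about 2–3°, so a pointer alone does not isolate one arm.

2. Run both postures with left vibration on and off, always vibrating the right. Randomise at least three repeats of each, so that order cannot mimic an effect.

3. Begin each trial with both arms' flexors contracting at the test angle for three seconds at 30–50% effort. This standardises spindle history.

4. Log a baseline, apply 70–80 Hz at about 1 mm for 30 seconds, and log again while vibrating. Baseline minus vibrated angle is the illusion.

5. Rest until baseline returns, because the illusion outlasts the stimulus.

6. Subtract two-arm from one-arm illusions within each person and posture, and test the posture-by-vibration interaction with a repeated-measures analysis. Expect little reduction in the outward posture. Confirm this locally, since the expected sizes rest on sparse evidence from young men.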